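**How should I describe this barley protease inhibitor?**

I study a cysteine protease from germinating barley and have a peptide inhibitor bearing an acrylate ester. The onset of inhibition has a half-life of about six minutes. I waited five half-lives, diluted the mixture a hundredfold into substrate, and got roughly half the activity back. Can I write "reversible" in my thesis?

**Best answer:** Not yet. Your half-life describes how fast the enzyme becomes inhibited, but with such a gentle Michael acceptor, permanent bonding could take hours longer. Run the dilution again after about 1 and 12 hours, if your materials keep overnight. Give each sample its own vehicle tube, started simultaneously, so enzyme ageing cancels out. Express each final rate as a fraction of that tube's rate. If the fraction holds near half, write "reversible over 12 hours". If it collapses, provisionally write "slowly irreversible" and look for the adduct by mass spectrometry.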